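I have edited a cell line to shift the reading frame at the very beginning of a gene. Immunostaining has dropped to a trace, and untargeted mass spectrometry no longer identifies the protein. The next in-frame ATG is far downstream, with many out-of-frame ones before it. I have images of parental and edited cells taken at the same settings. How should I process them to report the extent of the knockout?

Most people subtract the edited cells as a blank, which assumes the complete loss they want to demonstrate. Despite those ATGs and missing peptides, as much as about a tenth of the protein may persist. That estimate is thinly supported, and genes will vary. Delete the gene independently, confirm that no transcript remains, and stain all three lines together. Using unsaturated means, divide edited minus deleted by parental minus deleted to get the surviving fraction. Until you can, subtract only separately measured background, such as a no-primary control, and report the trace as possibly real.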